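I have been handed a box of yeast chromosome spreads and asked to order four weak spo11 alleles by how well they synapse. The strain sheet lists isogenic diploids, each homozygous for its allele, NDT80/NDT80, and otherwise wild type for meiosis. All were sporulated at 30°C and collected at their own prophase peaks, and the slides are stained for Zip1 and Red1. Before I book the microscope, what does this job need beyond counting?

I would hesitate if these cells had spent a long time in ndt80 arrest. Extra prophase lets some very weak alleles build synaptonemal complex in most nuclei while others hardly gain, which can scramble their order. But the sheet says NDT80 is intact, and the samples come from the peak of an ordinary prophase, so nothing gave them that extra time. Counting is all I need. I will score at least 100 Red1-positive nuclei per strain, calculate the fraction with two or more Zip1 lines, and rank the alleles on that.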